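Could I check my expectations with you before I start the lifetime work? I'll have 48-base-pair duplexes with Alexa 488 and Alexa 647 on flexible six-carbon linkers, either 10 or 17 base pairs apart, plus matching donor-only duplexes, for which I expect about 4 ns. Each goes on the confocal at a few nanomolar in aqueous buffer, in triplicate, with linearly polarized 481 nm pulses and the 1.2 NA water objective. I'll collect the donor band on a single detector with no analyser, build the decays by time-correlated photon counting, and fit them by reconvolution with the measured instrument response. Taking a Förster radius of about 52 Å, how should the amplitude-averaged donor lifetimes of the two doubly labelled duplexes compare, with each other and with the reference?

With polarized excitation and no analyser, you aren't detecting at the magic angle, so some donor rotation will appear in the decays. How much could that matter? Collecting both polarizations adds a term of about half the anisotropy, at most roughly 20% at time zero, and the 1.2 NA objective reduces it further. Much of it then disappears within a nanosecond as the dye swings on its linker. That might shorten amplitude-averaged lifetimes by roughly 5 to 10%, in the same direction for all three samples, which is far less than the differences you're looking for.

Ten base pairs is 34 Å along the axis, or perhaps 40 to 45 Å between dyes once the linkers are included. With a 52 Å Förster radius, that gives roughly 70 to 85% transfer. Seventeen base pairs puts the dyes around 60 to 65 Å apart, giving roughly 20 to 30%.

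So expect roughly 1 ns for the 10-base-pair spacing and roughly 3 ns for the 17-base-pair spacing, both clearly below the 4 ns reference.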